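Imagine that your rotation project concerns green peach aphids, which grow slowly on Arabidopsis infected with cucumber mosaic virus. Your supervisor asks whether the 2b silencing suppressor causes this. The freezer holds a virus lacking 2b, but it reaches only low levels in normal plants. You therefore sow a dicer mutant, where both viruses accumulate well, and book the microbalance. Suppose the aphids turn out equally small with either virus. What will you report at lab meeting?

You may be tempted to say that 2b does nothing. But an aphid can be small because it won't eat or because its meal harms it, and your host mutation can swap one cause for the other. With fewer small RNAs to bind, 2b may be freer to act elsewhere. The balance would never tell you.

So run mock, intact and deletion treatments in both genotypes, and check titers. Weigh at least 24 day-old nymphs for each, let them feed for five days, and reweigh. Subtract ln initial weight from ln final weight and divide by days.

Now come the two measurements that matter most. Move everyone to healthy wild-type plants and measure growth rate again, against transferred mock aphids from the same genotype. Then wire up about 15 separate adults per treatment for twelve-hour electrical penetration graphs. Compare phloem ingestion time with their mocks, overall and by halves, since reluctance can develop late.

Did they eat less and then recover? That indicates deterrence. Did they eat at least normally and fail to recover? That indicates toxicity. Anything else stays unresolved, even if they bounced back. Also measure your candidate deterrent, perhaps an indole glucosinolate, and see whether resistance vanishes in plants that cannot make it.

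Next ask which treatment behaves like intact virus in a normal plant. If the deletion virus does once its titer is restored, 2b isn't needed as the trigger, though it may help the virus accumulate. If intact virus does something different only in the mutant, you have uncovered a latent activity, which cannot explain ordinary infection.

Check with plants expressing viral proteins alone and in pairs, since partners can cancel effects. Include the overlapping 2a polymerase, which your deletion may truncate.

The evidence here is narrow and strain-dependent, with no toxin identified or transmission measured, so test your own combination. If you only wanted net performance, weighing would do.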